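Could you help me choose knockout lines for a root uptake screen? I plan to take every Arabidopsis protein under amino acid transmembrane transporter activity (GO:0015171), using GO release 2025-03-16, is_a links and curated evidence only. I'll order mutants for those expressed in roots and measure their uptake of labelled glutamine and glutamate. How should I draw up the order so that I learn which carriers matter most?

A quick query would put an ion channel, AtGLR3.3, among your candidates, and you could mistake any phenotype in its mutant for the loss of a carrier. Your release wrongly places glutamate-gated channels (GO:0004970) under GO:0015171. Glutamate opens them, but inorganic ions pass through. Evidence filters never examine that link.

List GO:0015171 and its is_a descendants, then delete GO:0004970 and everything beneath it. Read the definitions of the other terms that contribute proteins, dropping any branch in which no amino acid crosses the membrane. Match direct annotations to what remains, since propagated files may already carry the error. Keep proteins with independent, valid support.

Is this sure to work? For proteins entering only through that branch, yes, because their sole route is gone. It does not guarantee a flawless list, as the frequency of similar links elsewhere is unsettled. Tabulate the survivors by family and domain and read up on surprises, without rejecting anything for a rare domain alone. Then apply your root expression filter and order from the reviewed list.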